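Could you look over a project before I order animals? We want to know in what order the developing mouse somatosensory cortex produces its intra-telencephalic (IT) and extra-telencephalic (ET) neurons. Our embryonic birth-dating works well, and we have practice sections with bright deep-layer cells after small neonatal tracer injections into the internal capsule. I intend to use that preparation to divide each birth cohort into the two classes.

I would make the corpus callosum your main target. A small capsule injection mostly reveals neurons born at E13.5. It leaves the E12.5 cohort dark, although that cohort lacks callosal labeling too. If dark means IT, you create a false early wave of IT production.

Birth-date separate litters at E12.5, E13.5 and E14.5. At P5, saturate the callosum with 0.5% fluorescent cholera toxin B, using about 460 nl at each of two sites. Immature IT neurons broadly send axons there, whereas ET neurons almost never do. Injecting cortex reaches only some of these axons, and waiting loses many to pruning.

At P10, examine the opposite hemisphere and discard brains unless most upper-layer and layer 5A neurons are filled. Within each layer and cohort, divide tracer-positive birth-dated neurons by all birth-dated excitatory neurons to obtain the IT fraction.

Keep your capsule injection as a second color in some animals, expecting almost no overlap. Callosal labeling may not capture every deep IT neuron, so report double-negative cells separately and stain them for TLE4.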